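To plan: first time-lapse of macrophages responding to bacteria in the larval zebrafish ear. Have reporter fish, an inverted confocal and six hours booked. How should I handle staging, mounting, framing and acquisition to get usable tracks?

Use larvae at 3 days post fertilisation, raised in 0.003% PTU from 24 hours if they're pigmented. Inject about 1 nl of fluorescent bacteria into one ear just before your slot, aiming to image within 30 minutes. Four infected fish and two PBS controls make a manageable first run.

Mount them, plus spares, in 1% low-melting agarose in a glass-bottomed dish, on their sides with the injected ear against the glass. Once it sets, cover with E3 containing 0.16 mg/ml tricaine. Hold at 28°C, prewarming the chamber to limit drift.

Use a 20x objective and frame the ear with at least 100 microns around it so you catch cells approaching. If you use 4 day larvae, include tracks ending in this surrounding tissue, since macrophages then enter the ear less readily and tend to gather around it. Start at 512 by 512, with 3 micron steps over 80 to 100 microns, including spare depth for drift. Collect both colours and transmitted light every two minutes for four to five hours. If the positions don't fit within that interval, drop fish, since longer gaps make cells hard to link. Use the lowest laser power that shows cell bodies clearly.

Stay for the first 20 minutes to correct settling, and check heartbeat periodically. Afterwards, run Correct 3D Drift and TrackMate in Fiji. If you can, practise mounting the day before, as a tilted fish is the easiest way to lose a movie.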